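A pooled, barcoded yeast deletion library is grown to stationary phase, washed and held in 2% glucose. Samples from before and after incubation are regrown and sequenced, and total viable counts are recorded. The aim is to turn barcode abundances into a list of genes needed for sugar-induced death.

A strain's barcode fraction f, corrected for regrowth differences, estimates its share of the viable count N. Its survival is therefore S = (f_final × N_final) / (f_initial × N_initial).

At glucose dose d, define log killing as K(d) = −log10 S(d). Protection relative to a barcoded wild type follows:

P(d) = K_wild(d) − K_mutant(d) = log10(S_mutant / S_wild).

For two doses on the wild-type plateau, K_wild is equal and cancels:

P(low) − P(high) = K_mutant(high) − K_mutant(low).

Nothing forces this difference to zero. A mutant may withstand the lower dose and succumb to the higher, losing about three logs of protection. Excess glucose may bypass individual death pathways, though that is unproven. Deeper sequencing cannot recover an advantage that the dose has abolished.

Consequently, titrate wild type from 0 to 110 mM at the pool's density, and find where killing first plateaus while survivors remain countable. Expect roughly 10 mM, although backgrounds may differ. Screen there and at 110 mM, confirm that glucose remains, and estimate P(low) − P(high) with confidence intervals from independent pools before calling any gene dispensable.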